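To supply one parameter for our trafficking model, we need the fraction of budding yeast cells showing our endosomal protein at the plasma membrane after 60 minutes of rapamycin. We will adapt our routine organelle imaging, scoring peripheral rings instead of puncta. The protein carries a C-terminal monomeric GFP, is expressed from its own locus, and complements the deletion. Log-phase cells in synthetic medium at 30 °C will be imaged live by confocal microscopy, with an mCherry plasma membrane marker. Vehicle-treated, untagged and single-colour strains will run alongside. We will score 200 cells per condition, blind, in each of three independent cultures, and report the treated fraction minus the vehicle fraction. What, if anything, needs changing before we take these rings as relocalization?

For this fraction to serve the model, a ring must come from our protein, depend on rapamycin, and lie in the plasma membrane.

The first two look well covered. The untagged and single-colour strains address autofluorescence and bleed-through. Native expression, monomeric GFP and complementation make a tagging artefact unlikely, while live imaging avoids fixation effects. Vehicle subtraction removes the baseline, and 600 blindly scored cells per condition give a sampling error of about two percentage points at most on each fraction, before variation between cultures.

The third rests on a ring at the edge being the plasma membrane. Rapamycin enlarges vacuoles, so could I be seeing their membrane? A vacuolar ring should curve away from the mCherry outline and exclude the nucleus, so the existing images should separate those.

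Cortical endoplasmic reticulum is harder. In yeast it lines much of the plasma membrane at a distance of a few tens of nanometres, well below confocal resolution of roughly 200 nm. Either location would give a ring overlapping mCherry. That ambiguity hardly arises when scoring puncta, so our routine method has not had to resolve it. Still, resolution is only part of the evidence, and I should consider what an ER pool would look like across the whole cell. The cortical network is continuous with the nuclear envelope, so protein backed up in it generally gives a perinuclear ring as well as an interrupted rim. That pattern is familiar in confocal images and would be apparent in our GFP channel without another marker.

A pool restricted to the cortex would be subtler, but it would need some specific means of targeting that part of the ER. We have no hint of one. We have an endosomal protein, functional with its tag and made from its own locus, in a compartment that normally communicates with the plasma membrane. A treatment-dependent ring lying on the mCherry outline is therefore most reasonably read as surface localization, and the third requirement is adequately met.

I would keep the design unchanged and score 200 cells per condition in each of the three cultures. The treated fraction minus the vehicle fraction can supply the relocalization parameter, with the variation between cultures showing how precisely we know it.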